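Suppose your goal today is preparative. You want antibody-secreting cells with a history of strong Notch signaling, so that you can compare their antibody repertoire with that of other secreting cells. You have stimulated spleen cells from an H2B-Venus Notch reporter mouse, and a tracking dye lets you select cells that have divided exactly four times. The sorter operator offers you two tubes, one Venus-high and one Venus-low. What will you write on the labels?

Write only "bright" and "dim." Matching divisions does not make Venus a faithful history, because within a generation, cells further toward plasma cell fate are more often dim. Even before culture, around half of marginal zone cells are dim despite abundant Hes1, and they seem especially ready to differentiate. Your dim tube may therefore hold the very cells you wanted. This evidence is correlative, so check your own culture. Split generation four by CD138, compare the dim fractions, and measure Hes1 in bright and dim starting cells before assigning either tube a history.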